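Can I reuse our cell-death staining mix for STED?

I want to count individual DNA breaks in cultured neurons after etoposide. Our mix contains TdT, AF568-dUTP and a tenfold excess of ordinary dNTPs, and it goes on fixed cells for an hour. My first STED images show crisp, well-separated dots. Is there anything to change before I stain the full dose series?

Yes, reverse the nucleotide ratio and incubate overnight. Use 50 µM AF568-dUTP with 10 µM total dNTPs for about 12 hours at 37 °C, dark and well humidified. TdT seems to add natural nucleotides much faster than bulky fluorescent ones, so your mix probably gives some breaks tails without any dye. Dying cells have ends to spare, but each dark end costs you a dot, even under STED. The evidence is qualitative, so vary time and dNTPs on identically treated neurons until background-subtracted counts plateau while no-TdT controls stay low.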